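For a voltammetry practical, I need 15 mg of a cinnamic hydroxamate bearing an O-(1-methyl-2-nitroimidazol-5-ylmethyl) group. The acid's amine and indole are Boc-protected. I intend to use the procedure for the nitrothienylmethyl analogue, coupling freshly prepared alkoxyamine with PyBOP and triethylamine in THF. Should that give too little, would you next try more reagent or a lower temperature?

Both options keep you passing through the same intermediate. Where a route is limited by an intermediate's survival, adjustments help only if they outpace its loss, and a trick that suits one compound may not suit its relative.

The thiophene reagent decomposes quickly but works when fresh. The nitroimidazolylmethyl hydroxylamine is unstable enough to warrant another route, and since its decay rate and mechanism are unknown, you could use up your acid chasing a rescue.

I would go straight to alkylation. Prepare the protected hydroxamic acid with carbonyldiimidazole and hydroxylamine hydrochloride. Deprotonate it for 20 minutes with sodium hydride in dry DMF at −5 °C, then add the chloromethyl nitroimidazole, starting at 1.0–1.1 equivalents of each. Treat the chloride as a potent alkylator, and keep the batch small and unheated against thermal runaway. After 18 hours at room temperature, you should have 70–85% of the O-alkyl compound to deprotect.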